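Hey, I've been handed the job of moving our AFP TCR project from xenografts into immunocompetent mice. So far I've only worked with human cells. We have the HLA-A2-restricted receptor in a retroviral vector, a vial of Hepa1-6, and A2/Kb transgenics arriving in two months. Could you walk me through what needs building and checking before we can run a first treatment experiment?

I'd build the tumour line first, since Hepa1-6 lacks HLA-A2 and validation will take most of your two months.

1. Confirm animal and biosafety approvals and the mice's background. Hepa1-6 is C57L-derived and can regress even in C57BL/6. Mycoplasma-test and bank it.
2. Introduce A2/Kb, whose mouse alpha3 domain engages mouse CD8, plus human AFP unless your epitope is conserved. Make an A2/Kb-only control.
3. Build a single-chain trimer in parallel as a fallback that bypasses processing, plus an irrelevant-peptide version. Start with human beta-2 microglobulin and A2/Kb carrying native Y84 and H74L, though which of these matters is unknown. With mouse beta-2 microglobulin and the usual Y84A or disulfide trap, A2/Kb trimers can go entirely unrecognised.
4. Give the TCR mouse constant regions in an MSCV-type vector, and package it ecotropically, for example in Plat-E.
5. Practise on C57BL/6 T cells. Activate with anti-CD3/CD28, spinfect on RetroNectin at 24 hours, and use by days five to seven. Unlike human cells, they need 50 µM 2-mercaptoethanol, alongside about 50 IU/mL IL-2.
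6. Check tetramer binding, then interferon gamma and killing against all lines, with peptide-pulsed A2/Kb cells as the positive control. Recognition without added peptide is your go/no-go result.
7. Pilot 2 to 5 million tumour cells subcutaneously in five transgenics per dose, checking antigen retention in the tumours. If they regress, consider engineered MC38.

For treatment, start with 5 Gy irradiation at 50 to 100 cubic millimetres, then 5 million TCR-positive cells intravenously the next day. Allow eight to ten mice per group, including irradiation-only and irrelevant-TCR controls. Order extra transgenics now as donors, because wild-type T cells can react against A2.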